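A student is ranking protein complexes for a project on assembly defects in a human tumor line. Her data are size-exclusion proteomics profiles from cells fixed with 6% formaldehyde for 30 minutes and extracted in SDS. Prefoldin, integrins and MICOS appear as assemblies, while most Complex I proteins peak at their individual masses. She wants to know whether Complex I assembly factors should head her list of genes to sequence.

Question 1. Do these profiles justify prioritizing those genes?

They do not. Even normally assembled Complex I can elute as monomers after this treatment, probably because too few crosslinks form to withstand SDS.

Question 2. Doesn't intact MICOS validate the fixation?

It validates it only for MICOS. Complexes in or projecting into the matrix need their own control, although how widely they fail remains uncertain.

Question 3. What should decide her ranking?

She should separate native extracts alongside healthy control cells, and prioritize those genes if Complex I assembly is impaired only in the tumor line.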